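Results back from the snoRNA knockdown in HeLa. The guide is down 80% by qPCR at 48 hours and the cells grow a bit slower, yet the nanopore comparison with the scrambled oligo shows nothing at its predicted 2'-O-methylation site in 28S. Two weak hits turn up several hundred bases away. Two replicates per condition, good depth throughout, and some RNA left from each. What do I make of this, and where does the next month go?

Most likely, 48 hours is too early. Ribosomes last for days, so much of your 28S predates the knockdown, and the remaining 20% of guide may still methylate new rRNA. Nanopore can also miss 2'-O-methylation.

- This week, test the leftover RNA by low-dNTP primer extension or RiboMeth-seq. A drop means nanopore missed it, while no methylation in controls questions the predicted target.
- If methylation is unchanged, redose and sample at five to seven days, with three replicates and a second oligo, which also tests whether the slow growth is off-target.
- Start a CRISPR deletion as the fallback, checking that host gene expression survives.

Park the distant hits unless they recur with the second oligo or show convincing complementarity to the guide.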